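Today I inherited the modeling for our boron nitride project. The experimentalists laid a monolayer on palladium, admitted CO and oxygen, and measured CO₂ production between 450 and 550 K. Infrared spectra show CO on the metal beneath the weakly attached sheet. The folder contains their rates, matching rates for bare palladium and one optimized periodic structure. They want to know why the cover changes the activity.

Nothing in this folder tells me where the sheet sits while CO reacts. If I just relax everything, it can glide to a favorable spot for each intermediate, which a large anchored sheet might not manage. Pinning assumes it never glides. Freezing also denies it room to rise over CO. Film alignment can be worth around 0.7 eV for an individual barrier, though I don't know that it is here. I need both lateral extremes, carried all the way to rates.

First, I will generate every state from the supplied structure, always relaxing the adsorbates and top palladium layers. Series A will hold every boron and nitrogen at its initial x and y, with z free. Series B will leave the sheet unconstrained, and I will log how far it travels.

Second, I will run nudged elastic bands within A, within B and on bare palladium, at the coverage appropriate to each step. The energies go in separate tables, since subtracting a B minimum from an A saddle gives a meaningless barrier.

Third, both series need paths for CO and oxygen getting in and CO₂ getting out. Intact boron nitride is essentially impermeable to them, so I will model an edge or defect. Without this I could blame the surface chemistry for a supply problem.

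Fourth, I will turn free energy barriers into constants using k = (k_BT/h) exp(−ΔG‡/k_BT), include site area and pressure factors, and solve A and B independently.

Fifth, I will scale each forward and reverse pair by a common factor and watch the CO₂ output. Dividing CO₂ formation per site by its escape constant will show whether product accumulates.

Finally, I will compare rates and apparent activation energies with the data, which may not distinguish A from B. An explanation that survives both goes into my report as a conclusion. Anything else goes in as a range.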